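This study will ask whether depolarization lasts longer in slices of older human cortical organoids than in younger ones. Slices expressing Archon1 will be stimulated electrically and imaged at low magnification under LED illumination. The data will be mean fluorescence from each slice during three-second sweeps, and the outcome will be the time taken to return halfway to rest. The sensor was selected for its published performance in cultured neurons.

Assuming a flat baseline would make recovery look too fast. Photostability in laser-lit cells does not predict drift in LED-lit tissue averages, where Archon1 may be dim and fade by several percent within seconds, more than ArcLightD or chi-VSFP. That expectation rests on sparse brain-slice evidence, so we will record unstimulated sweeps in every field, matching light and duration, and report unfiltered loss as 100 × (F_start − F_end) / F_start. Before timing recovery, we will subtract these traces, divide by resting fluorescence, and confirm that the correction flattens an independent unstimulated sweep.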